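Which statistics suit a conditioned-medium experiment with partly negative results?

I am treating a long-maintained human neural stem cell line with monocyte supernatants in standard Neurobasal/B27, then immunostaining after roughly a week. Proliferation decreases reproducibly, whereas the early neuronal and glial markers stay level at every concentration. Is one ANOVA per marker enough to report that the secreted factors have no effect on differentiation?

A quick "no effect" would attribute to the monocytes something that may belong to your culture system. Neurobasal/B27 can leave DCX and A2B5 unchanged under a stimulus that raises both in another base. By passages 20 to 30, you may also lose the glial increase entirely and about a third of the neuronal one. Proliferation can drop regardless, and no ANOVA can recover a response the cells never made.

The essential step is therefore a new run with cells under passage 10 in KnockOut DMEM/F-12 supplemented with 2% B27. Plate sister wells in Neurobasal/B27 and share one supernatant between them. Expose them for eight days to 5%, 12.5% and 25%, against equal amounts of identically incubated cell-free medium, and include a positive control for differentiation.

For the statistics, use percent positive ~ conditioning × basal medium × dose + (1 | experiment), with donor effects where relevant. Interactions involving conditioning and base tell you whether the medium changes the response. Trust a negative result once it holds across bases where the positive control succeeds.

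This advice rests on exploratory work with a single line, and the mechanism is unknown, so let your sister wells decide.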